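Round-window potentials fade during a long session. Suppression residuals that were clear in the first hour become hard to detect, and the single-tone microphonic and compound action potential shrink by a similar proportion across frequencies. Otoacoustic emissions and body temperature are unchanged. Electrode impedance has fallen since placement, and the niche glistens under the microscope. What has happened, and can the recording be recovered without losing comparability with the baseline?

Fluid has almost certainly collected in the niche and is shunting your electrode to the surrounding tissue. That lowers impedance and attenuates CM and CAP together, with the small residuals reaching the noise floor first. Stable emissions suggest the cochlea is fine, so the recording is probably recoverable.

Before touching anything, record a reference tone response, CAP and impedance. Then touch a fine paper point or twisted tissue wick to the edge of the niche, avoiding the membrane and leaving the electrode in place, since moving it is the main threat to comparability. Avoid suction. Recheck the ear-canal calibration and repeat the measurements. If impedance recovers and amplitudes return to within about 2 dB of baseline, with similar phase, I'd carry on.

Slow refilling is usually tissue seepage or condensation, so dry the wound edges and leave a wick in the bulla, clear of the ossicles. Clear fluid welling back promptly suggests a perilymph leak. Inspect the membrane, and if it is torn, exclude the subsequent data. If the niche is dry but impedance stays low, look for damaged insulation or bare wire touching wet tissue. Should you need to replace or reposition the electrode, take a new baseline.

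For data already collected, express each residual relative to the probe-alone CM from the same block, since a uniform shunt scales both equally. Check that this ratio agrees before the fade and after drying. Normalizing cannot restore signal-to-noise ratio, so mark buried residuals as below detection rather than zero. A halved signal needs four times as many averages. It can also conceal a real effect if your treatment changes the CM, in which case use a frequency the treatment spares as your reference.

Next time, insulate the wire right down to the ball, cement it to the bulla rim and place the wick before baseline. Repeating a reference tone every ten minutes will catch the drift early.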